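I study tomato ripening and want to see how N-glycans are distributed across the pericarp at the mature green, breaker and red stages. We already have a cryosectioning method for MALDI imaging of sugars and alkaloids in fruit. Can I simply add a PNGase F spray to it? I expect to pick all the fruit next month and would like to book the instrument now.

Book a short test session first. In soybean nodules, unfixed frozen sections return no identifiable glycans, while fixed, wax-embedded ones return dozens. Fruit won't necessarily do the same, and different groups get different results, but success with small metabolites doesn't show that your method will work here.

Split a spare tomato's pericarp between freezing and 24 hours in 10% formalin. Embed the fixed pieces in paraffin, cut at 7 µm, dewax and rehydrate. Steam for half an hour in citraconic buffer around pH 3, then dry the slides with no intervening water exchange. Apply PNGase H+ variant Dj (105 U/mL, 25 µL/min, 15 passes), and keep the slides humid at 37°C for two hours before adding matrix. In nodules, that drying and enzyme combination finds about twice as many core-fucosylated compositions as the ordinary PNGase F route.

Give the frozen sections and one water-exchanged paraffin slide the same enzyme batch, then compare the counts and positions of glycans on the tissue. Plan to embed next month's harvest, and keep your cryosections only if they measure up.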